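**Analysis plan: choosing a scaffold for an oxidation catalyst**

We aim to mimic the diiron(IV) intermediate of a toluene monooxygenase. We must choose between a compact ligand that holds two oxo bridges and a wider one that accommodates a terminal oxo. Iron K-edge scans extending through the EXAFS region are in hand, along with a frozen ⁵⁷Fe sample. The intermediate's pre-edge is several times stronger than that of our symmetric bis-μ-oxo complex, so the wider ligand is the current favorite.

The only closed core in this comparison is symmetric. Short, uneven bridging bonds promote 3d–4p mixing just as a terminal oxo does, and can lift a closed core's calculated area about fourfold. Ligand selection will therefore wait for the following analysis.

1. We will optimize symmetric closed, distorted closed, and open models inside the protein, varying terminal protonation and hydrogen bonds.
2. We will extract the Fe–Fe separation from EXAFS. Starting expectations, to be recalculated for this site, are 2.8–3.0 Å if closed and at least 3.2 Å if open.
3. We will record the Mössbauer spectrum and simulate it from each model's two isomer shifts and the measured quadrupole splitting. One narrow doublet would count against a distorted closed core, whereas two would leave either topology possible.
4. We will check pre-edge shape, energy, and area for consistency. A matching area cannot overrule steps 2 and 3.

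We will choose the wider ligand if the irons are both distant and similar, and the compact one if a closed model fits everything. Otherwise we will defer. The fourfold figure rests on one computed model, so our own candidates will test whether it applies here.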